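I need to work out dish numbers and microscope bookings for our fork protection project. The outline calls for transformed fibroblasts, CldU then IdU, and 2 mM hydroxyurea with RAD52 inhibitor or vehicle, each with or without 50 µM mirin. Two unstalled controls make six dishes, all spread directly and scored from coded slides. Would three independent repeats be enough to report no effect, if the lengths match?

Scoring bias is already handled by coding the slides.

What bothers me is resting a negative claim on a measurement that moves only when two things are both lost. If just one goes, every repeat returns the same reassuring value, and replication merely tightens the error bars around it. My two things are the labelled nascent strands of a reversed fork. RAD52 inhibition seems to leave one standing after MRE11 removes the other. I could spend eighteen dishes confidently reporting protection at forks that are being degraded.

The budget therefore has to cover S1 nuclease, which digests the lone strand so that the tract finally shortens. Every condition needs two dishes, both permeabilised with 0.5% Triton X-100 and washed. One gets 20 U/mL S1 and the other gets buffer, for 30 minutes at 37°C before spreading. I'll cap the stall at four hours, since longer stalls risk double-strand breaks, and check separately by neutral comet assay that breaks haven't appeared by then.

That makes twelve dishes per repeat, thirty-six for three, and twice the microscope time. The evidence on effect size is thin, so I'll book a pilot first and set the final number of repeats from the difference between digested inhibitor and digested vehicle samples.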